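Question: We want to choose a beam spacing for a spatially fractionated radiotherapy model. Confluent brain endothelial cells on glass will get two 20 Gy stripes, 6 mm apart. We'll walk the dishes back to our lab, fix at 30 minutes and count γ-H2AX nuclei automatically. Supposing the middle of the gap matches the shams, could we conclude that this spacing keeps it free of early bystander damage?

Best answer: Look at what happens between exposure and fixation: you disturb the liquid through which the cells are talking. It's natural to think that this spreads any messenger further and makes your test conservative. But if the message travels by being remade in one cell after another, mixing probably thins it out before it can trigger the next release.

Your midpoint is 3 mm from each stripe, and damage there appears to depend on that kind of relay, involving ATP and calcium. A blank result could therefore come from the walk, and you would accept a spacing that fails in resting cultures. Shams can't distinguish these explanations, because no radiation-triggered relay starts in them.

So you couldn't conclude that yet. Carrying these cultures can suppress bystander damage 1.5–3 mm from a field, though the evidence is sparse and offers no multiplier to correct it. Arrange warming at the beam, leave the dishes still in their original medium, and fix before lifting them. If most have to be carried, include a stationary set with its own shams, also fixed at 30 minutes, and compare the excess in a predefined central band. Choose your spacing from the stationary profile.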